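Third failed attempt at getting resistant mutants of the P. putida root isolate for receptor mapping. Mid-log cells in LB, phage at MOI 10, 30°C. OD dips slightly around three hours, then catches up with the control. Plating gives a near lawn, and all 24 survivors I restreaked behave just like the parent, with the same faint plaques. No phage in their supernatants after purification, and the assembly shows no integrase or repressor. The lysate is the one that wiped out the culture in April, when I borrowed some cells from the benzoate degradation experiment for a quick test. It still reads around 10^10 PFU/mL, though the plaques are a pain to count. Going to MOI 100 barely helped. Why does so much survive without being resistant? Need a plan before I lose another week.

My best bet is that the receptor is poorly expressed in LB, so I'd move the whole selection into the April medium. The cells wiped out in April came from the benzoate experiment, and if the receptor is induced under those conditions, most LB cells would escape simply by not displaying it. That would explain the faint plaques, the parental survivors and why more phage barely helps. Resistant mutants would have almost no advantage.

The effect of medium varies with phage and host, so test this first by growing your isolate in LB, in the exact April medium with benzoate, and in the same base with succinate or glucose. Pregrow in each, then follow OD with and without phage, looking for visible clearing. Also measure free phage after ten minutes of adsorption at an MOI of about 0.01. Killing and adsorption only with benzoate point to an induced receptor, possibly an aromatic uptake porin such as BenF, though that part is a guess.

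If both defined media work, suspect divalent cations or another effect of the medium on the cell surface, such as a polysaccharide receptor that is scarce on mid-log LB cells. To check the cations, try LB with 5 mM each of calcium and magnesium. Good adsorption in LB without killing would suggest a block after attachment. If nothing works, check that the April cells really were the same strain, and match their growth phase and temperature.

To save the week, start the selection alongside. Grow six to ten cultures from separate colonies in the April medium, and plate about 10^8 cells from each with 10^9 PFU on that same medium, including the top agar. Plate 10^6 cells as well, in case mutants are too frequent to pick cleanly. Allow two to four days. Retitre there too, as the plaques may be much easier to count. Include plates with benzoate plus a little succinate, since losing an uptake porin could slow growth on benzoate alone, but check that the phage still clears the parent on them.

Pick one survivor per culture, restreak twice and confirm resistance, all under the conditions that kill the parent, because everything may look resistant on LB. Then sequence several poorly adsorbing mutants with the parent, look for genes hit independently, and confirm that complementation restores both adsorption and plaquing in that same medium.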